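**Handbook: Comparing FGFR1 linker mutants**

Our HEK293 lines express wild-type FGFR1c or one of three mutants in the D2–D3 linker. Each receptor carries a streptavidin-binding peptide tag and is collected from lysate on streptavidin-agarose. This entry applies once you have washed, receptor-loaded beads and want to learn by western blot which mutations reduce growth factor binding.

Ligand bands arise when boiling releases everything held by either receptor or resin.

1. Add 5 µg FGF2 per sample for one hour at 4°C. Although less basic, FGF1 can bind streptavidin-agarose strongly, hiding mutant defects.
2. Treat an equal volume of empty beads identically to measure background.
3. Wash with lysis buffer containing 0.3% Nonidet P-40, then PBS, to remove loosely held ligand.
4. Blot and confirm that empty beads retain far less than wild type, because supporting evidence is limited.
5. Subtract that background and divide by captured receptor to correct for loading.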